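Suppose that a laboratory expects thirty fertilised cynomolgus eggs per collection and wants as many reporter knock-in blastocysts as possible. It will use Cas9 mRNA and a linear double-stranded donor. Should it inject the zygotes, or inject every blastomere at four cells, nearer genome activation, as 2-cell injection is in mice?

The second option translates a timing rule between species by lining up a developmental landmark. This is dependable only if whatever produces the benefit moves with the landmark, and here that has not been established.

Nor do four targets guarantee an advantage. With n independent cells, the positive fraction is 1 − (1 − p)^n, and a fall in the per-cell rate p can outweigh the extra cells. Waiting would probably cost positive embryos.

In cynomolgus embryos, knock-in is highest in zygotes, much lower at two cells and lowest at four. The ranking is unexplained and its size uncertain, but it sets the default. The laboratory should inject 1–3 pl when two pronuclei appear, and seek further gains by transiently knocking down POLQ, which supports a competing repair pathway. To do so, it should add CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each.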